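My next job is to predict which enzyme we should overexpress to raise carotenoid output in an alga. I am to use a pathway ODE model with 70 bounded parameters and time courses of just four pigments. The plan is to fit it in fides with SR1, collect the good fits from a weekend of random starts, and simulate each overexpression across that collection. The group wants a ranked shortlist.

Four pigments against 70 parameters means poor identifiability, so my shortlist depends on collecting many good fits. With only a few, I could miss equally plausible parameters that favor another enzyme.

That makes the step solver matter. I'd be tempted to solve each trust-region subproblem exactly, but for such models in fides with SR1, that usually produces fewer successes per gradient evaluation. Misleading negative curvature is only a possible reason. I'll minimize over the plane of the scaled gradient and Newton direction, substituting the most negative curvature direction for the latter when the scaled Hessian is indefinite.

Since labs' experiences conflict here, I'll first send about 100 identical starts through both solvers with everything else fixed. I'll count endpoints within two negative log-likelihood units of the combined best, overall and per gradient evaluation, adding starts if the counts are tiny. Unless exact solving clearly leads, the weekend goes to the two-dimensional solver, and I'll shortlist the enzymes that raise output across its successful fits.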